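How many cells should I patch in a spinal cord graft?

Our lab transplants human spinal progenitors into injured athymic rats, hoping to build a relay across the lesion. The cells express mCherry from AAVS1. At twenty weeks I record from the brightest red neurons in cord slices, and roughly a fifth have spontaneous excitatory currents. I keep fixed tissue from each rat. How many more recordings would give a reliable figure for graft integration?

Which cells you patch matters more here than how many. Human progenitors can lose reporter expression while becoming neurons, and insertion at AAVS1 does not rule that out. If brightness falls with maturation, your selection underestimates connectivity at any sample size. This is a plausible bias with little quantitative support, so I would test it as follows.

First, and most usefully, find out how much of the graft is available to you. Label your fixed tissue for human nuclear antigen and MAP2. Have someone mark double-positive cells without seeing mCherry, then sort them into bright, dim and negative groups. Calibrate native fluorescence against live cord slices and skip the mCherry antibody, which reveals cells you would never have targeted. Work out the targetable fraction, f, rat by rat.

Second, stain for DCX and SOX2 and see whether visibility is poorer in mature cells. Include earlier grafts if you have them.

Third, thaw some of the same batch. Nearly every cell should be red initially. Differentiate them and look for loss of signal.

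Fourth, put limits on your current figure. Overall input frequency equals 0.2f + (1 − f)u, with u being the unknown proportion among neurons you cannot target. If f were 0.75, setting u to zero and then one would give 15% to 40%, with sampling error on top. More bright cells cannot shrink that range.

Fifth, spend your next recordings on faint and unlabeled cells within the graft, which gives you u. Use a green fill, write down brightness and distance from the graft core, and confirm human and neuronal markers in each filled cell. Otherwise a rat neuron could pass for a beautifully matured human one.

If practically all human neurons are bright, your original approach is fine. If not, label the existing result as applying to mCherry-bright neurons and mention the possible loss of mature cells, without assuming that dark means mature. Also, demonstrating a relay will require stimulating host axons, since spontaneous currents do not reveal their source.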